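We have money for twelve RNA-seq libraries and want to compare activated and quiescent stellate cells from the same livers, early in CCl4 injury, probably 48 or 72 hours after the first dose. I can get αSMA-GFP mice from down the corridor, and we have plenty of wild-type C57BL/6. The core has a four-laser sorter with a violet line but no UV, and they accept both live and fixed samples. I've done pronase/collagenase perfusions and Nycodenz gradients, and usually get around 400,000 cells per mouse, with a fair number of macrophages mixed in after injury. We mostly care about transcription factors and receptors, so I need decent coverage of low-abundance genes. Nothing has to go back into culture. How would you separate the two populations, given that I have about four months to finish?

I'd plan to fix cells at 72 hours and sort on intracellular αSMA, unless a pilot validates the reporter. GFP can trail the protein by days early in activation, leaving activated cells in the negative gate and diluting your differences. That's uncertain in liver, and unfixed RNA gives the best coverage of rare transcripts, so check first.

1. Spend three weeks piloting two injured αSMA-GFP mice and an oil control, co-staining GFP and αSMA. Sort live on GFP if agreement exceeds about 90% both ways and under 10% of GFP-negative stellate cells contain αSMA. Otherwise use wild-types, with RNase inhibitor throughout. Pilot fixed RNA quality too.
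2. Keep your gradient, but try a slightly denser cut if activated cells are scarce.
3. Gate singlets that are retinoid-positive (405 nm, 450/50 filter) and negative for CD45, F4/80 and a fixable far-red viability dye. Skip DAPI, and check that your epitopes survive pronase and the retinoid signal survives permeabilisation.
4. Set αSMA gates against fluorescence-minus-one and oil controls, or GFP gates against an injured wild-type liver, leaving a gap between fractions.
5. Using a 100 µm nozzle, collect 20,000 to 50,000 cells per fraction. Live cells go into TRIzol LS, while fixed cells need crosslink reversal. Check both fractions by αSMA staining and qPCR for Acta2, Col1a1, Lrat and Adgre1.
6. Sequence pairs from six mice with a low-input kit (fixation-compatible if needed) at 40 to 50 million reads each, including mouse in the model. Submit by week eight.

αSMA-negative cells in an injured liver have still seen injury signals, so if you need true quiescence, run four pairs plus four oil controls.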